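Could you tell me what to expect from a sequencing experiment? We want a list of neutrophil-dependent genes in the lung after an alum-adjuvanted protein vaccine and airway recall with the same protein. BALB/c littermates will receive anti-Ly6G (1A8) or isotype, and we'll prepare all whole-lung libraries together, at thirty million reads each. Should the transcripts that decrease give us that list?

Batch effects would be most people's first thought, but preparing the libraries together takes care of that.

Look instead at how the list gets its name, which comes from one molecule's supposed confinement to one lineage. In a new setting other lineages may display it, and their properties get folded in. Among mouse abdominal cells, the macrophage marker CD115 also appears on apparent dendritic cells, which are consequently miscounted as macrophages.

Your vaccination favours a type 2 response, so expect plenty of eosinophils. Their transcripts may well decrease too, padding your list with genes that owe nothing to neutrophils.

Many eosinophils in such lungs can express Ly6G, and 1A8 can lower their numbers, probably by removing them directly. Reserve a lobe from each mouse for absolute counts of both cell types, identified without Ly6G. If eosinophils are reduced, sequence an anti-CCR3 group and its isotype controls too. Genes that fall with 1A8 alone are better neutrophil candidates, provided that anti-CCR3 removes eosinophils at least as well. Report genes that fall with both as unresolved.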